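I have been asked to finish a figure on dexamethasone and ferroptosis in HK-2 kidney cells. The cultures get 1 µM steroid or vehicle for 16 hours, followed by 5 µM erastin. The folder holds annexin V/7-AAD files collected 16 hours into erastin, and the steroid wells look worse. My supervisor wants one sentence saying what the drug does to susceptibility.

For now, my sentence has to end with "at 16 hours." I could assume the steroid wells simply started dying sooner, but tubular controls can overtake them by 24 hours. Dexamethasone depletes glutathione, yet it also induces ferritin through its receptor and lowers labile iron, which apparently matters more later.

So I need later harvests most of all. I'll keep pretreatment fixed and collect at 12, 16, 20, 24 and 30 hours, floating cells included. For each replicate and harvest, I'll divide the double-negative fraction with steroid by that with vehicle. Below 1 means sensitization, and above 1 means protection. I'll claim reversal only with both directions and a treatment-by-time interaction.

At an early and a late harvest, I'll measure glutathione, ferritin heavy chain and labile iron, including steroid-only wells. Ferritin alone won't settle anything, since it can rise during sensitization. LDH and C11-BODIPY should corroborate any protection, and ferrostatin-1 and deferoxamine should rescue death.

The evidence comes from one line, and the iron link is correlative. Ferritin knockdown would let me test it here.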